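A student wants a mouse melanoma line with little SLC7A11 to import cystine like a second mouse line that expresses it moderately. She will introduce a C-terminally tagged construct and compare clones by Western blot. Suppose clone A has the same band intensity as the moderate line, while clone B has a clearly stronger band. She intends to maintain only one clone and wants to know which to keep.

Question 1. Do the bands justify discarding B?

No. In human cancer cells, a low expresser given tagged SLC7A11 can need more protein than a naturally moderate line to achieve similar cystine uptake, although abundance broadly follows uptake across unmodified lines. Whether mouse cells behave alike is uncertain, so she should measure transport before discarding either clone.

Question 2. Why might extra protein be needed, and must she find out?

One possibility is that added SLC7A11 competes with other transporters for SLC3A2, the partner it needs to reach the surface. The tag or differences between host lines could also be responsible. Her choice does not depend on the answer, because matching by uptake works in each case.

Question 3. How should she choose?

She should measure [14C]cystine uptake per microgram of lysate protein in unstressed parental cells, the moderate line and both clones, confirming specificity with erastin. After dividing each value by the parental value, she should keep the clone that matches the moderate line, even if that is B.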